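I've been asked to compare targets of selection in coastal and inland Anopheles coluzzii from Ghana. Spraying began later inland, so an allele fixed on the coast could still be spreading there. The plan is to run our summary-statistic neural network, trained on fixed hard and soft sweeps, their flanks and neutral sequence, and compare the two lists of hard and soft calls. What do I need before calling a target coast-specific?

First I must test our network on centered, unfinished hard sweeps simulated under each population's history. In mosquito simulations, training on fixation alone sends most of these to linked and few to soft, so a shared target could look uniquely coastal. Other groups' experience is mixed, which makes our own error rate the one I need. Adding partial hard, partial soft and their two linked classes rescues most, barely affecting the original categories. If ours often mislabels them, I'll retrain that way and confirm the gain on held-out simulations before comparing lists.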